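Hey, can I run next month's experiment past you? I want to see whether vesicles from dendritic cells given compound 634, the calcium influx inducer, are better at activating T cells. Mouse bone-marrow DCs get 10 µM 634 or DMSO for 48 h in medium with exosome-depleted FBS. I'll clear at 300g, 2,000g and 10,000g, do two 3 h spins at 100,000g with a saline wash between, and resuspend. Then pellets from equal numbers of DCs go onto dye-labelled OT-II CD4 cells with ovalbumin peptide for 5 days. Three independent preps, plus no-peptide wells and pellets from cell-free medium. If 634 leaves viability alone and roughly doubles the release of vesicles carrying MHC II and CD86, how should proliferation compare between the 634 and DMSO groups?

You're matching pellets by DC number, so the extra release carries through to the assay: the 634 wells get roughly twice as many vesicles bearing MHC II and CD86. That suits a comparison of activating output per DC, though claiming each vesicle is more potent would take matched particle counts. Free 634 should be diluted far below its active range by the wash and final addition.

So I'd expect more proliferation with 634, with more OT-II cells entering division and further dye dilution. It needn't be exactly double, and the gap will be clearest below a saturating dose. No-peptide wells should stay undivided, and cell-free pellets should give only background.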